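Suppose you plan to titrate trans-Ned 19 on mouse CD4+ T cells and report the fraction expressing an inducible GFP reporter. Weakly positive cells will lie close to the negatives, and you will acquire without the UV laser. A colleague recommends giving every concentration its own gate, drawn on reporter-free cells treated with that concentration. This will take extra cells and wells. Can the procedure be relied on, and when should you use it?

Most people would first draw one gate on vehicle and apply it throughout. However, trans-Ned 19 brightens these cells in the GFP channel even without UV, and any negatives carried over that gate are reported as positive.

Gating each concentration separately is a practical option with a clear rationale, since the cutoff follows the background. That rationale falls short of a demonstration that your final percentages will be better than with a single gate, so let the controls determine when you adopt it.

1. Culture reporter-free cells with vehicle and with the top concentration. They cannot make GFP, so a difference between them cannot be reporter induction.
2. Match their stimulation, exposure time, washes and acquisition settings to the experiment, because each can affect background. Leave the UV laser off and the BUV395 channel unused.
3. Apply the vehicle gate to both controls. Inspect the whole distribution as well as the percentage above the gate, since either can reveal a change. Repeat this on any new cytometer, as different optics might behave differently.
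4. If the controls coincide, use a common gate. There is then no shift to allow for.
5. If the treated control moves or crosses more often, prepare reporter-free cells at every concentration. The top dose does not tell you the background at lower ones.
6. Place each cutoff by one rule, such as the same upper percentile of each control, so that all doses are judged equally strictly.
7. Apply each cutoff only to reporter cells at that concentration. A cutoff borrowed from a higher dose could exclude true dim positives.
8. Do not write off a remaining increase. In Th17 cultures, partly inhibitory doses raise the IL-17A reporter-positive fraction even when gated this way.

For this titration, run the two controls first, and commit the extra wells if they differ.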